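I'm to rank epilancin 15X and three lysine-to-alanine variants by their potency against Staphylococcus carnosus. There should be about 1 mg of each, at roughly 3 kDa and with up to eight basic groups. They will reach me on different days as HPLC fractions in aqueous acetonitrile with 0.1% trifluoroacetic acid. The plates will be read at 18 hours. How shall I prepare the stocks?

These compounds differ in charge, and all come out of a solvent that supplies counterions. Charged groups hold on to such ions after the liquid is gone. A series like this can therefore vary in two ways at once, in structure and in what each member carries, and the assay can't tell me which it is responding to.

My peptides would keep differing loads of trifluoroacetate. Those would be too small to act on the bacteria, but leaving the ion in is known to make epilancin 15X seem far weaker. With no mechanism established, I can't assume the penalty is equal across variants. I could underrate all four and misjudge which lysines matter.

So all four get the same conversion to chloride. After drying the fractions, I'll dissolve each milligram in 3 mL of 2 mM HCl, about two equivalents for eight basic groups, freeze it in liquid nitrogen and lyophilize overnight. Three rounds is the minimum, so I'll book the lyophilizer for five days per batch. Sterile water comes last, followed by a concentration measurement on each stock.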